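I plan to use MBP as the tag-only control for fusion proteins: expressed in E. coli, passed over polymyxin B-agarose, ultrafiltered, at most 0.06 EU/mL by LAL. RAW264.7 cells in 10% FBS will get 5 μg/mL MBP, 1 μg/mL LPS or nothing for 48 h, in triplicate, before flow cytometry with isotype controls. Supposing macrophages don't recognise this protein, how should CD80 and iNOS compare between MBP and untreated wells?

If your MBP wells came out activated despite clean controls, I would look first at what accompanied the protein from E. coli. Residual LPS is the obvious candidate, but 0.06 EU/mL is roughly 6 pg/mL, and less after dilution if you measured the stock. Clear iNOS and CD80 induction generally needs hundreds of pg/mL or more without added interferon-γ. LAL would have to under-read by something like a hundredfold, which is unlikely for a soluble protein in ordinary buffer.

The step your controls can't see is carryover of bacterial lipoprotein, which stimulates TLR2 and escapes LAL. You would need roughly ng/mL levels to shift these markers. That is possible in a crude preparation, but MBP is soluble and unlipidated, and purification that removes endotoxin this thoroughly should also deplete the membrane fragments carrying lipoprotein. I would pursue it, with TLR2 blockade or reporter cells, only if you saw activation.

Expect MBP and untreated wells to look essentially the same, with basal CD80 and little or no iNOS, while LPS clearly raises both. RAW264.7 cells express some CD80 at rest, so both may stain above the isotype control. Your preparation is a reasonable tag-only control.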